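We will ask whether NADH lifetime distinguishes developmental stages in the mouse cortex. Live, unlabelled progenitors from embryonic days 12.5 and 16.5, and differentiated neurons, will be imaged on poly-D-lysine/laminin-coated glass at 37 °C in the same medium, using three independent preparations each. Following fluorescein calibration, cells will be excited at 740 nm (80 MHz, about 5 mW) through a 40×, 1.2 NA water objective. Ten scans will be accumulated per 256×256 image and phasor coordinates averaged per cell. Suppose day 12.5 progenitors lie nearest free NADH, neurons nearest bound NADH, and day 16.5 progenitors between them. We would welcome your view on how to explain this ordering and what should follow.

The ordering is most simply explained by a shift from glycolytic towards oxidative metabolism as cortical cells mature, and it would support using NADH lifetime to distinguish these stages.

Free NADH has a lifetime of about 0.4 ns, whereas enzyme-bound NADH typically has lifetimes of a few nanoseconds. Mixtures fall between these positions on the phasor plot according to their contributions to the fluorescence. Rapidly dividing early progenitors rely heavily on glycolysis and tend to have more free NADH, while neurons depend more on mitochondrial respiration and have a larger bound fraction. Day 16.5 progenitors could be individually intermediate or a mixture of earlier and later states, which the distribution of single-cell values will help to resolve.

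I considered whether accumulating ten scans could bleach NADH or injure the cells enough to create this pattern. About 5 mW at 740 nm is a modest, conventional exposure for live two-photon imaging, and ten frames at ordinary scan speeds is a brief acquisition. Uniform bleaching would reduce intensity without moving the phasor. To generate the ordering, illumination would have to alter the free-to-bound balance substantially and progressively with stage, despite identical settings. That is unlikely at this dose and does not change the interpretation. The shared medium, substrate and temperature also make the comparison a fair one.

The next step is to quantify the separation, treating the three independent preparations as the replicates, and test how well phasor position assigns stage in a new preparation. The metabolic explanation can then be tested directly. Blocking respiration with rotenone should move cells towards free NADH, while inhibiting glycolysis with 2-deoxyglucose should move them towards bound NADH. Oxygen consumption and lactate release would connect these optical changes to metabolic flux. Finally, following early progenitors through differentiation would show whether individual cells travel along the same trajectory.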